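A geneticist whose PCR assay repeatedly counts three gene copies naturally assumes that there are three. But a fourth, carrying a variant where a primer should bind, may never amplify. Every replicate then agrees on the wrong number, and it takes primers at other sites to expose the error.

In general, repeating a selective measurement repeats its omissions.

**Worked case**

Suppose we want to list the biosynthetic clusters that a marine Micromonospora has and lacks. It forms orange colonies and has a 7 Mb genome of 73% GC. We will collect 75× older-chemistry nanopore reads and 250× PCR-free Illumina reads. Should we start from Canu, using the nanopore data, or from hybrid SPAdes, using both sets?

Hybrid SPAdes depends on one route of detection more than its name suggests, because it builds its graph from short reads. These correspond to the single primer pair, and poorly sequenced regions to the uncounted copy. The list would err on the short side. Here, though, the independent assay is already in the budget, in the form of long reads.

Short-read-first hybrids can lose entire clusters at extreme GC despite great depth, probably through library bias. Experience varies between laboratories, so check the strain itself. Start with Canu and polish with the Illumina reads in Pilon. Build the hybrid too, annotate both, and match clusters by nucleotide alignment, counting split ones once. List a cluster as lacking only when the long-read assembly omits it and raw long reads fail to cover it in a relative that has it.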